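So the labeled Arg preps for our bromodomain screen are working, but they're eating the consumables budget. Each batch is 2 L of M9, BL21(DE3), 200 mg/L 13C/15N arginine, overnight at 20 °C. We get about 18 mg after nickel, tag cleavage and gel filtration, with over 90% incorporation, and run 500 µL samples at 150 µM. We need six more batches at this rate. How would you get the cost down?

I'd start by shrinking the NMR samples, since that saves whole batches without changing a prep that works. Assuming a bromodomain of about 15 kDa, each sample uses 1.1 mg, so six batches represent roughly 96 samples and 2.4 g of arginine. In 3 mm tubes, 170 to 180 µL at the same concentration would cover that with a little over two batches, and use less compound too.

You will lose some sensitivity, though on a cryoprobe with salty buffer the loss is considerably less than the volume suggests. Compare both formats with a known binder before committing. If you must keep 5 mm tubes, try 75 to 100 µM, allowing roughly two to four times the acquisition time for equal signal-to-noise.

Next, find out how much arginine you need. For short inductions, 80 to 120 mg/L of free arginine can be enough, but below that labeling can drop steeply as the cells' own synthesis takes over, so make further savings by cutting culture volume. That threshold isn't certain for every setup, and overnight expression may need more. Run 50 mL cultures at 80, 100, 150 and 200 mg/L, adding it 30 to 60 minutes before induction, and compare yield and incorporation by MS after the full overnight expression, because depletion shows up late. Take the lowest dose on the plateau, where about 85 to 90% is ample for screening. If 100 mg/L holds, the two changes together cut your arginine to about 450 mg. You could also test growing unlabeled cells and resuspending them in half the volume of fresh labeled M9, but judge that by labeled protein per milligram of arginine, since denser cultures consume it faster.

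If you're screening compounds singly and expect few hits, pools of five to ten could save even more. Keep DMSO matched to the reference and deconvolute only the pools that show shifts. Protein from nonbinding samples can often be recovered by dialysis or desalting, provided its spectrum still matches the apo reference.

Finally, check whether you need both isotopes. If you only record carbon HSQCs, price 13C-only arginine. If amide spectra would answer the question, uniform labeling with 1 g/L 15N ammonium chloride is much cheaper and reports on the whole pocket.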